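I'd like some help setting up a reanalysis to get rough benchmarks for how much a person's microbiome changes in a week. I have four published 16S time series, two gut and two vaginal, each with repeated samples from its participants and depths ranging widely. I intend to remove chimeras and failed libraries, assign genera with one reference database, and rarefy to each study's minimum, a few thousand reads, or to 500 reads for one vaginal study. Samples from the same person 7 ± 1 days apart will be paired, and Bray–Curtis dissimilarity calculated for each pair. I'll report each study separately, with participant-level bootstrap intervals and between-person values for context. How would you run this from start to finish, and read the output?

I'm following a taxon from the person to the final number. Extraction and primers may underrepresent it, and genus assignment hides species swaps, notably Lactobacillus crispatus to L. iners. That limits what I'm measuring, but separate reporting keeps each genus-level benchmark meaningful.

Rarefaction then drops rare taxa and adds sampling noise. Could 500 reads swamp the change? Bray–Curtis mostly follows abundant taxa, so I'd expect a floor of roughly 0.01 to 0.05 in Lactobacillus-dominated samples and around 0.1 in diverse ones. That matters for nearly unchanged pairs, but hardly for major shifts or rough benchmarks.

I'd run it as planned. I'd check participant IDs and dates, trim primers, denoise, remove chimeras and failed libraries, and assign genera, keeping unclassified reads under their nearest named rank. I'd then rarefy, pair samples six to eight days apart, and average dissimilarities over repeated rarefactions. Two independent subsamples of a deep library would show the floor. I'd summarise each participant first, bootstrap participants, and calculate between-person values at the same depth.

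I'd report medians, intervals and upper quantiles, with zero meaning identical composition and one meaning no shared genera. I'd expect weekly gut change to sit below between-person values, and vaginal change to be mostly small with occasional large jumps.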